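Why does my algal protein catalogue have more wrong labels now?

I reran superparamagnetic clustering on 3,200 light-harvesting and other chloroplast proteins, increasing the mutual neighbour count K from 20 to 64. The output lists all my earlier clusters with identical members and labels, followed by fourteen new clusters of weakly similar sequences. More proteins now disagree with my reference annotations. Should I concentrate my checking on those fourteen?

Best answer: Blaming newcomers is the usual response, and it can fail when a higher K adds edges that disrupt established clusters. However, your earlier clusters have identical members and labels, so they contributed no additional wrong labels, and none of their proteins dropped out.

So yes, check the fourteen. Compare their annotated members with the reference, inspect the alignments behind disagreements, and keep the groups that are accurate enough for your catalogue. The entire increase lies in those additions, and you have no need to rebuild the clustering.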